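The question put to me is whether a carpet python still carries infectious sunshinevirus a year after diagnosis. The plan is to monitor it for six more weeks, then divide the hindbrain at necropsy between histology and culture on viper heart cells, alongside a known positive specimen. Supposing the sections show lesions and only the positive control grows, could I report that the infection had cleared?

Insensitive cells would be most people's first objection, but growth in the control would answer it. My difficulty is that one injured site is being asked to speak for a whole body. Damage and live agent needn't share a location, especially if host responses contribute to the damage, as they possibly do here.

I could therefore declare clearance in a snake that was shedding until it died. Persistently infected pythons typically have brain lesions and negative brain cultures, even when swabs or liver and kidney give virus. The evidence is sparse, but enough to make that report unsound.

I'll use the six weeks for weekly oral-cloacal swabs, saving frozen portions. The top one by qPCR gets clarified, filtered at 0.45 µm and cultured with antimicrobials, and growth would show shedding on its collection date. Pooled liver and kidney will replace brain as the tissue culture. If both fail, I'll try another high-load swab, and still won't claim clearance.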